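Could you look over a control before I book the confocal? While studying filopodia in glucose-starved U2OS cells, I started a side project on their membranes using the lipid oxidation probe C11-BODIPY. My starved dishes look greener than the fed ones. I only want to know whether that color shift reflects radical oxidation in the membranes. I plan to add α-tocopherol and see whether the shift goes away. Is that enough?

Yes, that is a suitable test. An antioxidant experiment becomes misleading when the reagent produces the species that drives the readout. Propyl gallate, for example, increases filopodia in starved U2OS cells, probably by mimicking superoxide dismutase and supplying extracellular H₂O₂. Sorting that out takes catalase and added peroxide. Your reagent is α-tocopherol, which sits in membranes and traps the lipid peroxyl radicals you are asking about. It is not a dismutase mimic, so go ahead with the ordinary comparison.

1. Prepare fed and starved dishes, each with either α-tocopherol or vehicle. Keep cell density and solvent concentration the same across all four conditions.
2. Preincubate with α-tocopherol so that it reaches the membranes, and keep it present during starvation. Use a short dose series to find a concentration that leaves fed cells healthy.
3. Load the probe identically in every dish. Leave antioxidant antifades out of the medium, because they could hide the shift.
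4. Include a known inducer of lipid oxidation, such as cumene hydroperoxide, with and without α-tocopherol. This shows whether the probe responds and your dose protects.
5. Image both channels with fixed settings and low laser power, since illumination can oxidize the probe. Subtract background and calculate the green-to-red ratio for each cell.
6. Repeat on separate days. Using each day's mean ratios, calculate the fraction inhibited as (starved − starved with tocopherol) / (starved − fed). Check the treated fed dish for any change in baseline.

If α-tocopherol removes most of the shift, read that as support for radical oxidation in the membranes. If the shift persists while the positive control is protected, look for another explanation, such as autofluorescence or unequal bleaching. An unstained starved dish will help you check the former. Either way, keep your conclusion to the probe signal, since this experiment does not address what causes the filopodia.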